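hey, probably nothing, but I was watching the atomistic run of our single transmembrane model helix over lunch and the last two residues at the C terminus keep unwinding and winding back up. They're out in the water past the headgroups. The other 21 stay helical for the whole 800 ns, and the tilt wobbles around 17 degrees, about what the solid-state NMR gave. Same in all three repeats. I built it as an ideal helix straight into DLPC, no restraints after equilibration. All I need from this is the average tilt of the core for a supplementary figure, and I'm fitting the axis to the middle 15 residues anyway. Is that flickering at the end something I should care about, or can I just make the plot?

You can just make the plot. That flickering is ordinary helix fraying: the last few carbonyls at the C terminus have no partners further along the helix, and water competes for the remaining hydrogen bonds. A core that stays helical for 800 ns in three repeats, with a tilt matching the NMR, is what you'd hope to see. The fraying residues are also outside your fit, so there's no reason to restrain them or rerun anything.

For the figure, I'd do the following:

- Fit the axis to the backbone or Cα atoms of your middle 15 residues and measure its angle to the bilayer normal. Make the peptide whole across the periodic boundaries first, and avoid a rotational fit to the peptide, which would remove the tilt.
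- Drop the initial relaxation from your starting orientation. The first 50 to 100 ns is usually enough, and the tilt traces will show whether you need more.
- Report the mean of the three run averages with their standard deviation. Successive frames are correlated, so treating them as independent would make the error bar far too small.
- Overlay the three tilt distributions and mark the NMR value, which shows both the wobble and the reproducibility in one panel.

In the caption, give the residue range and averaging interval, and add something like: "The two C-terminal residues frayed reversibly in the aqueous phase and were excluded from the axis fit."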